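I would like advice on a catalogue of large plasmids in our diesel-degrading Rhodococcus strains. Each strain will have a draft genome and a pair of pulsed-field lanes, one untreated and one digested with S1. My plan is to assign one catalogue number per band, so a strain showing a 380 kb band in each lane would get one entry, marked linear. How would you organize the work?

Probe for each replicon separately, on blots that include the wells, before you assign numbers. A band present in both lanes can contain two plasmids after treatment, if S1 opens a trapped circle that is about as large as the visible plasmid. This has not been established for Rhodococcus, but the blot will show whether your strains are affected.

Draw your candidates from the unplaced contigs, favoring those with replication genes, and confirm suspected circles by sequencing an outward PCR product across the junction. Make sure each probe recognizes only its own target. Run equal loads beside lambda concatemers. Where S1 shifts a signal out of the well and onto another plasmid's 380 kb band, create two entries.

Fill in the topology column from a separate digest, since circles can also appear in both lanes. Use an enzyme with one site, remote from any putative ends. Expect one full-length fragment from a circle and two shorter ones from a linear plasmid, whose probe may detect only one. List unblotted strains with minimum counts, and make each count exact when its assembly and blots agree.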